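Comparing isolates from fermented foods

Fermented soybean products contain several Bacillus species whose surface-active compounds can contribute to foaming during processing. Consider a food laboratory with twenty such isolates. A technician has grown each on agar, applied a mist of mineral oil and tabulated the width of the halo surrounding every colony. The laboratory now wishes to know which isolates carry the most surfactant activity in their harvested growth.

Halo width alone cannot settle this question, because it depends on transport across agar. Different species may produce different compounds, and those that dissolve poorly may remain near the cells. A colony with a modest halo can thus yield the most active extract. The size of this bias is not established, and replication does not correct it, so every isolate should also undergo a drop-spreading assay.

Grow a parallel, unsprayed set for the same time. Suspend each colony in 500 µL of sterile water and vortex for 10 seconds, matching optical densities if growth differs. Pipette 20 µL onto flat Parafilm, photograph after one minute and measure the diameter. Treat water and 1% SDS identically. A convenient, though unvalidated, index is:

Relative spreading = (sample − water) / (SDS − water)

Plot this index against halo width, using at least three independent cultures. Agreement supports one ranking. Where the assays disagree, retest and report both values. For harvested growth, follow the drop ranking, bearing in mind that water may extract very hydrophobic compounds incompletely.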